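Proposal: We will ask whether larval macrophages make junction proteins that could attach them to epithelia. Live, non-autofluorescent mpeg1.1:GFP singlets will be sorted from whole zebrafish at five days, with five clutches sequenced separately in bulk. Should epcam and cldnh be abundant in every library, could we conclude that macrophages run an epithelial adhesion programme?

Review: The claim concerns one cell type, but membership rests on a single label applied across an entire animal. Labels earn their reputations in limited settings, and elsewhere they can pick out something different. A fluorescent fat that chiefly lights up gut granules in ordinary nematode larvae mostly marks lipid droplets in certain newly dormant ones.

Here the label is shared by metaphocytes, dendritic-like cells, NK-like cells and neutrophils, all of which transcribe mpeg1.1 and pass your gates. Metaphocytes express both epcam and cldnh. You could therefore obtain this result in all five clutches without any macrophage expressing either gene.

As written, the conclusion can extend only to "mpeg1.1-positive cells". To go further, establish identity independently of GFP. I would sequence single sorted cells and ask whether the two transcripts lie in macrophages or in a separate population that also expresses prox1a. If you need bulk libraries, pilot a second reporter such as red mfap4, and count the metaphocytes remaining among double positives before interpreting either gene.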